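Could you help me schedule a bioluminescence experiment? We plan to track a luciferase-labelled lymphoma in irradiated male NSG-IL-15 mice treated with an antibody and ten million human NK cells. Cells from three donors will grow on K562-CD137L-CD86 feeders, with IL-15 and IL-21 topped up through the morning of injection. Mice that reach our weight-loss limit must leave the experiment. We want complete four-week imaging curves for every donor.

I would change the end of your culture. In female NOG-IL-15 mice, cells transferred directly from such an expansion cause a temporary fall in weight after a day or two. Irradiation deepens it, and some donors make it drastic, which could cost you much of an imaging group. Washing and resting the cells prevents it in those mice, with engraftment and antibody-dependent tumour killing retained.

Your mice are male and have much less IL-15, and results also differ from lab to lab, so treat resting as your starting point and verify it.

1. Divide one culture two days before harvest, preferably from a poorly tolerated donor if you know of one.
2. Wash both portions, and put cytokines back into only one.
3. Inject matching viable doses, and track weight and circulating human NK cells alongside mice given irradiation alone.

Weigh every donor's recipients closely at 24–48 hours in the main experiment too. Unless the pilot shows that resting fails, wash all three donors' cells and give them the same two final days with no cytokines, not even IL-15.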